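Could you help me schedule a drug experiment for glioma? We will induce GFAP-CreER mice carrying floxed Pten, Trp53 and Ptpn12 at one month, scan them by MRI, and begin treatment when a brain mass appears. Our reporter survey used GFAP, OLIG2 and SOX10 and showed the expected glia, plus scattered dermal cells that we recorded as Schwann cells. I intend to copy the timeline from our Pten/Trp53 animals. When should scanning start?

Recheck those dermal cells before booking scans. GFAP-CreER can label rare skin endothelium, which your markers cannot identify. Pten/Trp53 mice show no vascular skin lesions, yet additional Ptpn12 loss can make angiosarcoma almost universal, potentially removing animals before treatment begins.

Stain reporter skin from the head, feet and perianal region for CD31. Trace vessels in confocal stacks and count reporter-positive lining cells among several thousand per site, using several mice. The evidence covers only one line, so measure yours. If endothelium is labeled, set scan dates from a pilot cohort monitored for dark skin lesions.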